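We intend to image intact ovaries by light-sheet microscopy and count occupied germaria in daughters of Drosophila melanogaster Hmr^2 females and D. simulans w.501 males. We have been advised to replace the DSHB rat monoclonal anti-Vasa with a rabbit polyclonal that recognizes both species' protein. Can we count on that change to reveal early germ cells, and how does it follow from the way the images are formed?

Yes. A germarium looks occupied only if it contains germ cells and antibody binds them. Thus, apparent empties equal true empties plus unstained occupied germaria, whichever microscope you use.

The monoclonal inflates that last term, missing these hybrids' germ cells through stage 3, probably because they initially make only simulans Vasa, which it cannot recognize. A cross-reactive polyclonal does reveal those cells. Most germaria will remain empty, because that loss is real.

Confirm that your polyclonal stains germaria of each parent, set acquisition on hybrid germaria, and count with it.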